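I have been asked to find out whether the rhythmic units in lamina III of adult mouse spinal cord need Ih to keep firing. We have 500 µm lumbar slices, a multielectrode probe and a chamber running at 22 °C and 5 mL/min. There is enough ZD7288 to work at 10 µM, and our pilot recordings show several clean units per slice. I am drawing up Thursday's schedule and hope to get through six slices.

Six is too many, because I first have to allow time for the current to disappear. In tissue this thick and cool, nearly complete block can take 70–90 minutes, probably partly because the drug reaches deep cells slowly. A customary 15-minute application would make dependent cells look resistant.

I will record baseline for 10 minutes, then apply 5 µM NBQX and 20 µM picrotoxin for 30 to suppress synaptic drive, taking the last five as control. Next I will add ZD7288 for 90 minutes, keeping both blockers, and count spikes in the final five. Units at 20% of control or less count as inhibited. That makes 130 minutes per slice, with equally long vehicle runs to check rundown.

The timing rests on little evidence, so I should first voltage-clamp a few cells at our depth, temperature and flow. I will step from −60 to −130 mV for 1.5 seconds, take Ih as steady-state minus instantaneous current, and plot 1 − I(t)/I(baseline). The time when that levels off near one will set my final exposure.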